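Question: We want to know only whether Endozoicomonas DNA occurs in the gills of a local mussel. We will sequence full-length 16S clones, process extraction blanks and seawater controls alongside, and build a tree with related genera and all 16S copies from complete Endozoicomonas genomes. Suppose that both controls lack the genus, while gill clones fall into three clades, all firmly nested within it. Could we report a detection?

Best answer: Contamination is the usual objection, but your negative controls would address it.

You are placing single gene copies from organisms that carry several, and dissimilar copies can give one organism multiple positions on a tree. Endozoicomonas does this, which is why diversity and host-specificity studies need to handle one copy type at a time and retain only clades shared across methods.

For that to spoil your answer, it would have to change which genus is present. Your three clades might come from three symbionts or from one, but either way they come from Endozoicomonas. Keep all the good clones in your pooled tree, with no sorting by type, and report that DNA of the genus was detected in the gills.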